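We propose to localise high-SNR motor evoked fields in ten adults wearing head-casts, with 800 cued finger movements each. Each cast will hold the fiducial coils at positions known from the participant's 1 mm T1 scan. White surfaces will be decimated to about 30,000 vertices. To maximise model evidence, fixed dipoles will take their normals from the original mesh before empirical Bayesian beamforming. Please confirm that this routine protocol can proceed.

Reviewers commonly challenge co-registration, but fixing the coils in the casts answers that adequately.

My reservation is that the promised gain rests on recovering lost precision. Precision improves a fit only where the loss was large enough for the observations to expose, however untidy the approximation looks.

Here recovery amounts to about 10°, whereas orientation errors need to reach about 15° to show in good MEG data. This is probably why original white-surface normals fit no better than decimated ones. Patch averaging has the same shortcoming. The authors would present as optimised a model that performs like the default.

I recommend proceeding after one amendment: orient the dipoles along white-to-pial link vectors. These differ from white normals by about 25° and usually increase the evidence, although support is still narrow and concerns fit alone. The protocol should reconstruct both surfaces with matching vertices, retain the same subset in each, and share the triangulation. Each source stays at its white position w and points along (p − w)/‖p − w‖, where p is its pial partner. With lead fields recomputed, the authors should subtract the decimated-normal model's free energy for each participant and report how many differences exceed 3 and how many fall below −3.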